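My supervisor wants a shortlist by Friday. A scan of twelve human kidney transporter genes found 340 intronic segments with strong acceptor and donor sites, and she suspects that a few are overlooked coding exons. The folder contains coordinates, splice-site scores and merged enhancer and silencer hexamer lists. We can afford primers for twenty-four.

Real exons usually carry more enhancers and fewer silencers than the introns beside them, while pseudo-exons mostly resemble their surroundings. If I only count inside the segments, I'll spend primers on ordinary pieces of silencer-poor intron. So the folder is missing something I need, which is flanking sequence.

I'll fetch 100 nucleotides on both sides, leaving gaps of 20 at the acceptor and 6 at the donor, and drop each segment's outer three nucleotides at both ends. Scanning the three sense-strand pieces separately, I'll count each covered position once. That gives me covered fractions De for the segment and Di for the combined flanks. Each list then gets (De − Di) / max(De, Di), or zero if nothing matches.

My provisional cutoffs will be above +0.14 for enhancers and below −0.22 for silencers, tuned by cross-validation on known exons and pseudo-exons. I also need the repeat track, since antisense Alus look silencer-depleted even when unspliced and must be judged against Alu pseudo-exons. I should tell her that rarely included exons may score weakly.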